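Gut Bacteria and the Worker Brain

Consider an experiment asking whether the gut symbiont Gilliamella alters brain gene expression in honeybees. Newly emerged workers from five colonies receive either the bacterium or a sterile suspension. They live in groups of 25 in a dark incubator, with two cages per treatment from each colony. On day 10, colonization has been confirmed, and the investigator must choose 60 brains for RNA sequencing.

Classify the bees before choosing. By day 8, caged workers of identical age have diverged into nurse-like and forager-like states, in proportions that vary among cages. State can involve roughly ten times as many brain genes as microbiota does, so chance imbalance can conceal or imitate a bacterial effect.

1. Collect surplus bees randomly, plus reference nurses and pollen foragers from the source hives.
2. Weigh bodies and guts, and score hypopharyngeal glands blind from 1 (degenerated) to 5 (fully developed).
3. Keep gutted abdomens unwashed at −80°C. Extract in hexane for ten minutes, concentrate to about 100 µL, and run gas chromatography–mass spectrometry.
4. Cluster relative hydrocarbon abundances using Euclidean distances and Ward's criterion. Label clusters from the references, confirming that forager-like bees average lower weights and gland scores.
5. Test whether treatment shifts state with a binomial mixed model. If so, select randomly and report adjusted and unadjusted results. Otherwise, balance states across treatments.
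6. Fit expression ~ treatment + state + batch. In both models, include cage nested in colony as random effects.

The benefit of adjustment is inferred, so compare fits with and without state.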